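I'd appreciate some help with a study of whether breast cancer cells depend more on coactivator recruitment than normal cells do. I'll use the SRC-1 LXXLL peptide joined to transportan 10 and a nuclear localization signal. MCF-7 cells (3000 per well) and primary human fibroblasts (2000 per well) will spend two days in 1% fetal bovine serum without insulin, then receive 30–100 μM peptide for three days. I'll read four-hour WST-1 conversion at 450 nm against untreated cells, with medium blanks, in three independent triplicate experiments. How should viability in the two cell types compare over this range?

I can see why MCF-7 might be more sensitive: it relies on oestrogen receptor signalling, and an LXXLL peptide could compete with coactivators for the receptor. But that comparison assumes the carrier is harmless at the dose used. Transportan 10 is a cationic, amphipathic peptide derived partly from mastoparan. It is normally used for delivery at low micromolar concentrations, and it begins to damage membranes at roughly 10 to 20 µM, depending on cargo and cells.

Here I would be applying 30 to 100 µM. Adding a basic nuclear localization signal and a leucine-rich helix is unlikely to make it gentler and may increase membrane activity. With only 1% serum and a few thousand cells, there is little protein or membrane to absorb the peptide. Proteolysis over three days will not rescue the cells, because permeabilisation can occur within minutes to hours. Fibroblasts are vulnerable to this whatever their need for coactivators.

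I also have to consider what WST-1 reports. It measures total reducing activity, so lysis and specific growth arrest both lower it. Even a gap between the two cell types could reflect membrane composition, uptake or growth rate in low serum, and untreated controls cannot distinguish those from coactivator dependence.

I therefore expect viability to fall substantially in both cell types, probably approaching background towards 100 µM. MCF-7 may be somewhat more sensitive at the low end, but I would not expect the fibroblasts to be spared. I would titrate from about 0.3 to 30 µM alongside the carrier with its localization signal and a matched LXXAA conjugate, measuring LDH release in the first few hours. Evidence for dependence would be LXXLL-specific inhibition at doses that leave membranes intact, ideally with reduced oestrogen-responsive transcription and normal mammary epithelial cells as the comparator.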